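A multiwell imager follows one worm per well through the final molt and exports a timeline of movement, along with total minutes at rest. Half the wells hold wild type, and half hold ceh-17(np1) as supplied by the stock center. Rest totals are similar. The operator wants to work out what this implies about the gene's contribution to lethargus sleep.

Each well's total reflects both mutation and background, so the strain difference equals the mutation's effect plus the background's effect. Opposite effects can sum to zero. This stock carries fln-2(ot611), and that or another variant conceals reduced quiescence. To isolate the mutation's contribution, genotype fln-2 in mutants, controls and mating males, backcross to verified wild type, and reimage np1 animals lacking ot611 beside both parents. Summing also erases bout order, so compare slopes of sleep duration against preceding motion duration, accounting for repeated bouts per worm. Wild type's positive relationship is impaired in either mutant background.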